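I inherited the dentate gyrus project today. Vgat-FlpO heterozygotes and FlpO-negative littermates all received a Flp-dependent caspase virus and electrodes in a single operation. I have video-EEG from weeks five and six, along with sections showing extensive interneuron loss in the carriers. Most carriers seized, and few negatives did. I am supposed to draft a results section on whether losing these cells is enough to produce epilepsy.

What would these carriers have done with their interneurons intact? Nothing in the folder tells me. Operated Vgat-FlpO heterozygotes can seize without ablation, perhaps more than half of them, at rates resembling those seen weeks after ablation. That could account for my whole result. The evidence comes from one colony, so I need to check ours. The sections only establish that cells died.

For now, I will describe the seizures and state that we cannot separate ablation from the line's susceptibility.

Then I will request carrier littermates, randomized to caspase or control virus with matching surgery. That control is essential, because caspase delivered at implantation starts killing during recovery and leaves no clean baseline.

Better still, I could switch to an inducible ablation. I would allow two weeks of healing, record a baseline week, trigger the ablation, and keep recording for four more weeks. Our late window may have missed the strongest effect. For each week, I would subtract the control carriers' mean change in seizure frequency from that of the ablated carriers. Baseline seizures would limit my claim to worsening of epilepsy.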